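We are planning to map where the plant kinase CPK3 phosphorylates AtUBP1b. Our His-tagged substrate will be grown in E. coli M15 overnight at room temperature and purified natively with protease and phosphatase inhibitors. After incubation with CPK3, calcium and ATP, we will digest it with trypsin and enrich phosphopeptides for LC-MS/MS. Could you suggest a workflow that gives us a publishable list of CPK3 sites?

The essential addition is a site map without CPK3. AtUBP1b made this way is already phosphorylated on serine, threonine and tyrosine, probably by host kinases, although that is an assumption. Mass spectrometry detects those sites, so a single map would mix them with yours.

1. Make enough protein for all reactions and controls from one preparation. Consider omitting phosphatase inhibitors. AtUBP1b runs as two bands, and on visual inspection this favours the lower, more easily cleared one.
2. Treat 10 nmol with 2000 units of lambda phosphatase in 50 µL of buffer containing 2 mM MnCl2 for 1 hour at 30 °C. Don't substitute shrimp or calf intestinal alkaline phosphatase, which seem ineffective, if only on informal evidence.
3. Probe about 5 µg of treated and untreated protein with phosphoserine and phosphothreonine antibodies. Process a known phosphoprotein too, as a check on enzyme and antibodies.
4. Expect the lower band to lose its signals and the upper to keep some, even with twice the enzyme. That expectation comes from blots read without measurement, and it tells you nothing about tyrosine. Your spectra can help decide whether the remainder is phosphate or nonspecific antibody binding.
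5. Remove the phosphatase, or inhibit it in a way that leaves CPK3 active. Then split the protein into replicate reactions with and without CPK3, keeping calcium, ATP and timing identical. Keep both arms even if the blot looks clean.
6. Digest, enrich and analyse both arms together, normalizing to substrate input.
7. Compare intensities for each localized site. Inspect the control's extracted ion traces, since a peptide can be present without being selected for fragmentation.

List sites that are equally abundant in both arms as pre-existing. Publish as CPK3 sites only those that are new or reproducibly stronger than in the no-kinase arm.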